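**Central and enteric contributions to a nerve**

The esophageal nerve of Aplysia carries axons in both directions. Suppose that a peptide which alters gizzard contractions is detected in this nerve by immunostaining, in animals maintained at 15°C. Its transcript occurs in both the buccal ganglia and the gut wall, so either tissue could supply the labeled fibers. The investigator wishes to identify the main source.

Ligate one nerve in the living animal, allow three days before fixation, and look for reduced staining relative to the opposite nerve. The depleted segment is the one separated from its cell bodies, so depletion on the ganglion side implies a mainly enteric source. Although fast transport predicts accumulation within a day, none may occur. Depletion probably follows degeneration, and tends to be undetectable at one day and variable at two. Because support for this interval is narrow, a new peptide merits an additional, later sample.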